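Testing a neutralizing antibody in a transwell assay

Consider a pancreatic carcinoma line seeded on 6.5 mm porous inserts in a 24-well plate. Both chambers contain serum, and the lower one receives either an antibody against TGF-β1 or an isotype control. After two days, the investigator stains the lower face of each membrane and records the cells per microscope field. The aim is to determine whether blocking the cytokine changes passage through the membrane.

Cells that have passed through may be on the membrane, in the lower medium or on the well floor. Staining finds only the first group. Long incubations with serum above the membrane encourage detachment, and a treatment that weakens anchoring can enlarge the other two groups without altering the stain. The lower well must therefore be counted as well.

Use the same serum conditions for both antibodies, and remember that antibody added below can diffuse upward. Harvest separate wells at 24, 48 and 72 hours. Remove the inserts gently and count their undersides. Recover the lower medium, pellet it and count viable cells. Fix the floor with 70% ethanol, rinse twice gently with PBS, and count about eight random fields at 100×. Sparse or clustered cells call for an image of the whole floor.

Convert each surface count before adding anything:

Total cells = mean cells per field × surface area ÷ field area.

The floor measures about 1.9 cm² and the membrane about 0.33 cm², so summing raw field counts gives the floor roughly a sixth of its proper weight. Report the underside total, U, and the floor plus floating total, D. Estimated crossing is U + D, and the fraction lost to staining is D/(U + D). No general correction factor can replace this measurement.

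Stable U with rising D indicates greater accumulation beyond the membrane. Falling U with a stable sum suggests weaker anchoring and unchanged crossing. Negligible D in every group justifies the conventional count.

Because division and death also shape the totals, check viability and repeat with mitomycin C. A starting range is 0.15 to 0.3 µM, titrated to stop division without killing the line. Additional floor cells do not establish faster movement or greater metastasis, and motility needs a separate test, such as wound closure. When the wells have been discarded, restrict conclusions to cells retained on the underside.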